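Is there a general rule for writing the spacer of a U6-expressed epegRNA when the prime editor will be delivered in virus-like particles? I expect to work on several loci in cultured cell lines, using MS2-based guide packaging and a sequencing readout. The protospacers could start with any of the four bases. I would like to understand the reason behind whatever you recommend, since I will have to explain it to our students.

Write the 20 bases preceding the PAM and stop there. People usually add a G when the first base is something else, but in your system a mismatched extra G makes editing some three to five times lower at certain targets. Where that happens, native spacers starting with T or A do better. It isn't established whether those starting with C do as well, and the size estimate comes from very few loci.

Tell your students that the advice rests on the editing outcome, and that the mechanism is unresolved. The G might loosen binding to Cas9, slow DNA opening and nicking, or alter the amount of usable guide in producer cells. None of these is proven, and the design is the same under each.

For every protospacer lacking an initial G, make the native version, one with base one swapped for G, and the extended one. Confirm that cloning adds nothing. Prepare particles together, titrate matched volumes in replicate, and sequence DNA taken at 72 hours. Compare correct, indel-free editing below saturation, and pick the better 20-mer unless the extension wins beyond replicate variation.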